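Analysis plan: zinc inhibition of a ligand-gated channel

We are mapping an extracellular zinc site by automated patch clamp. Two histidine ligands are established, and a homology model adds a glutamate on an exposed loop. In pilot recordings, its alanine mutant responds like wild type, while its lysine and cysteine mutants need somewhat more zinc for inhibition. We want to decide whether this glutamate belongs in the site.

The alanine result will carry the most weight. If it holds, we will report the side chain as unnecessary for inhibition and its contact as doubtful. The other shifts will not reverse that judgment, because lysine can act from a distance and cysteine can introduce a new zinc contact.

1. We will analyse only constructs with adequate surface expression and current.
2. Titrations will span submicromolar to millimolar zinc, alongside wild type and an essential-histidine mutant that defines background inhibition.
3. We will compare a single-component fit with I/I0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). Here I/I0 is current relative to zinc-free control, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. We will report both K1 and f.
4. We will re-examine the loop across conformations, mutate other accessible candidates and seek a zinc-bound structure before assigning the ligand.

Some sites tolerate losing a ligand, and findings differ between laboratories, so exclusion will also need a structural check in this channel.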